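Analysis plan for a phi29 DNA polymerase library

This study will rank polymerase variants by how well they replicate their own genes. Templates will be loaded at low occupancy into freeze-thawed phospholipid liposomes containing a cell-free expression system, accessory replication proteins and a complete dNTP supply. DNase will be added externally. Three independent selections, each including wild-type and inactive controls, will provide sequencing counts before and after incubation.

Selections that depend on an enzyme making a nucleotide can be blurred by that product reaching neighboring liposomes, which warrants cholesterol and a test with separately prepared populations. In this design, every compartment already has its dNTPs, and the selected product is a protein retained with its gene. We will therefore keep the standard membrane and score enrichment conventionally.

Each variant's score will be log2(final count/initial count), minus the same quantity for wild type. We will rank variants by their mean score, report variation across selections, and use the inactive control to define background.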